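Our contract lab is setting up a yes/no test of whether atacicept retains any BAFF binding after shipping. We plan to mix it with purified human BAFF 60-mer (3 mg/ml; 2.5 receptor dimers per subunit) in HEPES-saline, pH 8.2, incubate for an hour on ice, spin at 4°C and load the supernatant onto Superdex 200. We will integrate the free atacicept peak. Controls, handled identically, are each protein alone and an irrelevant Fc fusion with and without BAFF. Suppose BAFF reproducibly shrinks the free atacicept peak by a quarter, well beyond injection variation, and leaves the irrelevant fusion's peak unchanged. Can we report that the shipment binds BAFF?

Measuring binding by depletion requires that bound atacicept leave the free peak and that nothing else remove it. A BAFF 60-mer is roughly a megadalton, so its complexes will run at or near the void of Superdex 200, well away from atacicept at about 75 kDa. The mildly alkaline buffer favours the 60-mer, and an hour is ample for high-affinity binding at these concentrations, even on ice.

Because atacicept is bivalent and BAFF is highly multivalent, they may crosslink into a precipitate that is lost in the spin. That would matter if you needed to see a soluble complex or measure its size. You are measuring what remains free, however, and atacicept pelleted through binding to BAFF is still bound atacicept. Spontaneous aggregation and handling losses are covered by the atacicept-only sample. The unchanged irrelevant fusion argues against Fc-mediated sticking or general entrapment of protein. Any BAFF trimers eluting nearby would add absorbance and tend to conceal depletion, and the BAFF-only run will show that background.

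A reduction of only a quarter might look weak, but atacicept is in excess. Each BAFF subunit contributes one receptor site, and you supply 2.5 dimers per site. Filling every site would remove 40% of the atacicept if each dimer used one arm, or 20% if each used both. Your 25% lies within that range, which is hard to attribute to incidental stickiness. The same excess means that a partly inactive shipment could give an identical result, but you are asking only whether any binding remains.

Yes, you can report that the shipment retains BAFF binding. There is little risk of a false positive with those controls, so go ahead with the test as designed.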